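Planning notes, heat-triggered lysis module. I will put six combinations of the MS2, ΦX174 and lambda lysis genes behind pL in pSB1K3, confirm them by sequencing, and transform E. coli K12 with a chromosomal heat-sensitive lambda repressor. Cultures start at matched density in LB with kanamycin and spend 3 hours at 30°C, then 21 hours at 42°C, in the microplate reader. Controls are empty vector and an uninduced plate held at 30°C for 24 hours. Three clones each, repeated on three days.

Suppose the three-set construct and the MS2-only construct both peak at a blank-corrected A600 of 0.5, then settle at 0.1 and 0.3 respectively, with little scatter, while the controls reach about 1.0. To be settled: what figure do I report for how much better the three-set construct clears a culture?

Clearing is the loss of turbidity that a culture actually reached, so the reference is each culture's own peak. The three-set construct falls from 0.5 to 0.1, a loss of 80%, and the MS2-only construct falls from 0.5 to 0.3, a loss of 40%. Using the control value of 1.0 would give 90% and 70%, but would count growth that never happened as clearing.

Plasmid dosage could differ, since pSB1K3 has a high copy number and a larger or more toxic insert can lower it. To explain this result, however, the three-set plasmid would need substantially more copies than the MS2 plasmid. They share an origin, host and selection, and any burden would more likely reduce copies of the larger one. Matching peaks and agreement among clones and days also give no sign of instability. Even a real dosage difference would affect the explanation for the advantage, while leaving the measured performance of the constructs intact.

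The remaining absorbance may also include empty envelopes and debris. MS2 L can kill cells while leaving much of the wall, whereas lambda endolysin digests it, so this could account for a meaningful part of the gap. That would matter for a claim about killing or protein release, but removing light-scattering material is part of clearing, which is the quantity being reported.

The figure is therefore an 80% fall from peak A600 for the three-set construct against 40% for MS2 alone, which is twice the clearing, or 40 percentage points more. It should be calculated for each clone and day, and stated as turbidity loss after 21 hours at 42°C. The threefold ratio of final readings describes residual turbidity and should not be presented as threefold better clearing.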